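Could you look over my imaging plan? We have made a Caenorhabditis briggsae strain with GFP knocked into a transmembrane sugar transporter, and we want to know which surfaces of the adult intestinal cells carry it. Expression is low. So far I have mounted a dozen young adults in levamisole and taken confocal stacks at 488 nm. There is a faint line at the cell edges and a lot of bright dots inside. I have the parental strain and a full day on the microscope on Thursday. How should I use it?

Usually one images live with more laser power, but that brightens autofluorescent gut granules too. Instead, rinse off any levamisole, add 1 ml of 95°C water for a few seconds to a minute, and cool promptly. In C. elegans, this nearly abolishes gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally stay bright and in place. Your species needs a pilot, so compare heated and live worms of both strains at identical settings. Keep lumen shape, which heat rounds, and soluble, peripheral membrane, nuclear interior or mitochondrial reporters for live imaging.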